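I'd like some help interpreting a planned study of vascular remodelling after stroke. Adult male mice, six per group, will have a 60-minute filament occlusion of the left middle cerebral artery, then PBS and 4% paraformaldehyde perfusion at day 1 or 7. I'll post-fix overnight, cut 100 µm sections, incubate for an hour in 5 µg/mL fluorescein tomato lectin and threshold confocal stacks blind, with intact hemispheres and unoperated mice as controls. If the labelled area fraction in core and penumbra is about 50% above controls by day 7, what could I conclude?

If I imagine wrongly concluding that vessels had grown, with every control looking clean, the step I return to is the staining. Tomato lectin applied to sections reaches every cell, and it binds sugars on microglia and macrophages as well as endothelium. In intact hemispheres and unoperated mice, faint, fine microglial processes mostly fall below threshold, so those controls would hide the problem.

By day 7, the core and its border will be crowded with activated, strongly lectin-binding microglia and macrophages. Vessels occupy only a few percent of brain volume, so these cells need add only roughly one or two percentage points to produce a 50% rise. They could easily do that. Their accumulation from day 1 also mimics the timing of angiogenesis, and blind thresholding cannot tell them from vessels. Dilation could add further area without any new vessels.

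I could conclude only that lectin-positive area had increased, probably in large part through inflammation, especially in the core. I would co-stain with Iba1 and CD31 or podocalyxin, then measure length, branching and diameter in the endothelial channel. Intravenous lectin before fixation would show perfused vessels, and EdU or Ki67 in endothelial nuclei would support real angiogenesis.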